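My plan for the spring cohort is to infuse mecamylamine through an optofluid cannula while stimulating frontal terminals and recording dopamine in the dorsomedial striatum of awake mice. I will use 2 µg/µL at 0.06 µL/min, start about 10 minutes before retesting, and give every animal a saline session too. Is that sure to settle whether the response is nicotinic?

I can expect to lose about 60% of the response, whereas injecting 10 mg/kg would leave it essentially whole. That makes infusion the right test, and a drop beyond saline would probably reflect a nicotinic component.

It falls short of proof, because concentrated mecamylamine could act off target, although that seems less likely given that nicotinic blockade abolishes this response in slices. An unrelated blocker producing a drop too would strengthen the case. I will keep my protocol and try DHβE infusions as well, judging both drugs against saline.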